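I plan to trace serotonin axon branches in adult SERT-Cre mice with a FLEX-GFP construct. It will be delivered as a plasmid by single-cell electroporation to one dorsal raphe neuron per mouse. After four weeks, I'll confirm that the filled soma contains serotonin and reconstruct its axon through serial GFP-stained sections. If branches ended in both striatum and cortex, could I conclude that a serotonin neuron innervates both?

Identifying distant fibers from a soma check can be risky, because conditional constructs are rarely perfectly silent. After a bulk AAV injection, many non-serotonergic neurons carry the reporter, a few express it without Cre, and their axons mingle with the ones you want.

That problem requires other cells to have received the DNA. You are loading a single neuron with a plasmid that doesn't spread, and establishing that very neuron's transmitter. Whether its GFP comes from recombination or leak, the reconstructed branches belong to it.

So yes, that result would show one serotonin neuron supplying both regions. Trace on GFP as planned, distinguishing tortuous, varicose terminal branches from smooth fibers of passage.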